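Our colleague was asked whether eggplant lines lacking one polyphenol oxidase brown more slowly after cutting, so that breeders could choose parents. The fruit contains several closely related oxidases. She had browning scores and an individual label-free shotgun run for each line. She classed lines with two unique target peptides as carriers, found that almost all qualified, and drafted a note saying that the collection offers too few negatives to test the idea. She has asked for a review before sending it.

Accepting two unique peptides is routine, but among close relatives it can label a line positive even when the gene is missing. Such lines may yield several weak identifications. Her carrier group could thus contain exactly the parents the breeders want, and any browning comparison would inherit that error. Defining negatives as having no peptides would not help, since perhaps none would qualify.

She should rebuild the groups with the browning scores hidden.

She should begin by aligning peptides found in this oxidase alone to the mature enzyme. All positions they cover anywhere in the collection make up the scorable sequence. A line's coverage is 100 times the positions its exclusive peptides cover, divided by that total. The search report's figure usually includes shared peptides and will not serve.

She should then choose non-overlapping exclusive peptides distributed along that sequence, inspect each one's counts across lines, and plot their mean against coverage. A line known to lack the gene would help define background. Cutoffs belong in the gap between clusters. Lines with strong signal across nearly the whole sequence are positive. Those with scattered traces are probably negative, even if they passed her original rule. Intermediate or conflicting cases should stay out of the comparison, including strong partial patterns that might represent divergent alleles, truncations or fusions.

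The same analysis of an abundant oxidase expected in every fruit will reveal poor runs, in which both proteins would fall together. She should also sequence representative lines and any proposed parents. This classification has no established error rates, and a barely expressed gene can resemble a lost one.

Only then should she compare browning between groups. If clear positives, well-spread peptides or distinct clusters are missing, she should relate browning to abundance instead.

Rerunning the lines together with tandem mass tags would not rescue the coverage test, because negatives can then appear almost completely covered. That design requires comparing intensities with known negatives in each batch and confirming the calls independently.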